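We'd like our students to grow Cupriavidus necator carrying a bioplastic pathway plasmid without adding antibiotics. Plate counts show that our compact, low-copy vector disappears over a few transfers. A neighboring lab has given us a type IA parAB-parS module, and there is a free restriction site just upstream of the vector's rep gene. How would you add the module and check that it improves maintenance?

Most people would drop the module into that free site, perhaps with some spacer DNA. But ParB can travel several kilobases from parS and could silence rep, leaving the plasmid unstable despite functional partition.

Give ParB a physical boundary instead. Assemble a symmetric, high-affinity lac operator, the complete operon with its promoter and any accessory genes, parS, and a second such operator. Everything else, including the origin, marker and pathway, stays outside. Then install lacIq on the backbone. This matters most, because bare operators do not contain ParB and you cannot count on the host for repressor. Leave out lac inducers, and avoid driving your pathway with an IPTG-dependent promoter.

To check maintenance, follow vectors with and without the module, each with and without lacIq, in three independent antibiotic-free cultures. Sample at generations 0, 20 and 40, plate nonselectively, and replica plate to find the resistant fraction. Add a qPCR copy-number measurement.

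The little direct evidence available comes from E. coli, so adopt the construct only if it outlasts its matched empty vector in Cupriavidus.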